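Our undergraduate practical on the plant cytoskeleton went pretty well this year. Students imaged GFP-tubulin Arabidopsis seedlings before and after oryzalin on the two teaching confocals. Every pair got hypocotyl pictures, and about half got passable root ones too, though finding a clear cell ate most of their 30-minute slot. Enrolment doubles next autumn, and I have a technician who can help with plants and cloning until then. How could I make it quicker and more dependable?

I'd make hypocotyls the core exercise and move the searching off the confocals. They already work for every pair, and 15-minute slots would fit twice the class into the same microscope time.

1. Have the technician compare your line with one or two established alternatives, such as GFP-TUB6 or GFP-MBD, then bulk a uniformly bright homozygous batch. GFP-MBD gives good contrast but can bundle microtubules. Order now and allow about three months per generation.

   If roots matter, include a UBQ10-driven tubulin marker, though tagged tubulins often incorporate poorly in roots even when well expressed. I'd also request or build GFP-TUB4 with Thr166 changed to alanine (T166A), which labels root arrays strongly, probably by escaping phosphorylation. Fuse GFP to the N-terminus and use about 1.5 kb of the TUB4 promoter, since 35S-driven GFP-TUB4 stunts seedlings. Screen about ten lines for clear root filaments, normal growth and a good oryzalin response.

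2. Standardise the seedlings. Stratify for two or three days and grow vertically on half-strength MS, sowing separately for each session with twofold spares. Try three-day-old dark-grown hypocotyls, imaging just below the hook.

3. Provide ready-mounted samples under No. 1.5 coverslips, with thin spacers to prevent crushing. A demonstrator can screen them on an ordinary fluorescence microscope and mark good regions.

4. Treat in parallel, so nobody waits for the drug or has to relocate a cell. Start with 10 to 20 µM oryzalin for 30 to 60 minutes, alongside matched DMSO controls. Coding the slides lets students work out which is which.

5. Save one acquisition preset and, if the stages are motorised, positions for good cells. Ask for one short cortical stack per condition, and put an example picture beside each microscope. Tell students to focus on the outer surface and then move just inside it, because a mid-cell section shows little of the array.

Rehearse with a couple of novices in spring to check the timing. If they overrun, use groups of four, alternating imaging with Fiji analysis. Have the technician record root images and an oryzalin time-lapse then too, so everyone sees the same cell lose its array and you have backup data on the day.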